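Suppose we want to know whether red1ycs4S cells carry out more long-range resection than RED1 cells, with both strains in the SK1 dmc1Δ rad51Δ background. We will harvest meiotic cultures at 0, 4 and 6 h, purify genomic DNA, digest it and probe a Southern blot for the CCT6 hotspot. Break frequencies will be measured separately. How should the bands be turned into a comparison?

Begin with what produces the signal. On spreads of these strains, an Rfa2 antibody lights up large DAPI-poor clumps as well as foci and tracks. Such clumps can form without resection, which makes whole-nucleus fluorescence unsafe for this comparison. Here the signal comes from a probe hybridizing to purified DNA. Protein staining plays no part, and the standard band analysis follows directly.

1. An unbroken molecule is cut at the restriction sites flanking the hotspot. It gives the parental band.

2. A Spo11 break shortens the probed fragment, which then runs below the parental band. Resection removes varying lengths of one strand, smearing this break band.

3. When resection passes a restriction site, that site becomes single-stranded and cannot be cut. The fragment now extends to a more distant site, producing bands above the parental band. Because repair is blocked in these cells, resected molecules accumulate.

4. Let U be the summed signal in those upper bands and T the signal in the whole lane. Both scale with the amount loaded, so U/T corrects for loading. Use an unsaturated exposure.

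5. Anything in that region at 0 h predates meiotic breaks. The measure of long resection at time t is therefore L(t) = U(t)/T(t) − U(0)/T(0). If the fraction were 0.07 at 6 h and 0.01 at 0 h, L would be 0.06.

6. L depends on how many molecules broke as well as how far they were resected, so read it beside the break frequencies. A higher L with equal or fewer breaks means that a larger share of breaks was resected past the site. Expect somewhat fewer breaks in red1ycs4S.

Calculate L for both strains at 4 h and 6 h, report it with the break levels, and draw the resection conclusion directly from those numbers.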